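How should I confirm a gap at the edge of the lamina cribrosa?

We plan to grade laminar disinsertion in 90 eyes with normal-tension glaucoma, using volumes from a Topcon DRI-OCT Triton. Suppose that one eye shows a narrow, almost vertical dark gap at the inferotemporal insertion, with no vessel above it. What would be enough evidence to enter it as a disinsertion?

Best answer: Most graders would average more frames, then check neighboring B-scans and the en face view. That deals with noise, but conventional OCT on the Triton occasionally produces a false band that passes all three checks. Light does return from the tissue, and polarization-dependent detection misses it.

Rescan the eye with polarization-diversity OCT, using 512 × 256 A-scans over 6 × 6 mm and balanced reference powers in the two orthogonal channels. From their complex signals, reconstruct |E1 + E2|², which mimics conventional OCT, and |E1|² + |E2|², which is polarization-independent.

Find your gap in the first image, so that a mismatched slice cannot fool you. Then examine that location in the second, on B-scans and en face. A gap that fills in is an artifact. One that stays dark without a vessel shadow is a probable structural defect, and you can enter it as disinsertion.

If you cannot get that scan, name the Triton and enter "Suspected laminar disinsertion; birefringence artifact not excluded."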